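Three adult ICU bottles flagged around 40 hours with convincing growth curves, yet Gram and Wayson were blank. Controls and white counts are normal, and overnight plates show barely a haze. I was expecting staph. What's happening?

My best bet is Candida. Staph rarely escapes both stains and should have grown by now, whereas yeasts can, possibly because sparse clumps miss the sampled drop. The timing fits too. However, Brucella and Francisella can look like this, so seal the plates, work in a safety cabinet and hold off MALDI-TOF until they're excluded.

Start with a Gram of the haze, using prolonged carbol fuchsin counterstaining, plus acridine orange on the haze and well-mixed broth. Add Sabouraud or chromogenic agar and reincubate everything.

- Budding cells confirm yeast. Identify it and test susceptibility.
- Tiny fluorescent bodies with nothing on Gram favour Mycoplasma hominis, which has no cell wall. Incubate blood agar in CO2 and anaerobically for five days, add A8 agar if available, and look for pinpoint or fried egg colonies under magnification.
- Faint, tiny coccobacilli raise Brucella or Francisella. Stop work, call your reference laboratory and check travel and animal exposure.
- Curved or spiral rods suggest Campylobacter or Helicobacter, which need microaerobic culture at 37°C for up to a week.
- Beaded or ghost rods warrant an acid-fast stain for rapidly growing mycobacteria.

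If nothing shows, send broth for 16S and fungal ITS sequencing and M. hominis PCR, mentioning the biosafety concern.

Call ICU today: yeast is unconfirmed, but two blank smears don't exclude candidaemia, so they should consider an echinocandin and review central lines. Beta-lactams and vancomycin won't cover M. hominis either, and doxycycline is the usual option for that. Ask about transplantation and recent abdominal, pelvic or cardiothoracic surgery, and suggest an ammonia level if there is unexplained encephalopathy. If these are three different patients, involve infection control and check the bottle lot.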